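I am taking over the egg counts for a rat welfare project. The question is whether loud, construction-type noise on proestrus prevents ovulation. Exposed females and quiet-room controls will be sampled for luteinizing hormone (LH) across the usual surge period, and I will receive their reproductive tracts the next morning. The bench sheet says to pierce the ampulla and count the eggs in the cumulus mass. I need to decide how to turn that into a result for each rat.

I should extend the dissection to the full oviduct whenever the ampulla is flat or gives no eggs. My reason comes from mice. After proestrous stress, most without a detected LH surge have no eggs, but an occasional one has eggs below the ampulla. That rests on very few animals of one strain under a different stressor. Whether noise does this in rats is an open question, which I can check in the tissue I will already have.

I will keep our rat collection time and confirm that quiet-room controls have cumulus masses in swollen ampullae. Working in buffered saline, I will count those as usual, then open the flat or empty ones all the way to the uterus with fine needles, noting egg number, position and any tears. LH gets scored separately.

An egg lower down would not tell me when it was released, since even in mice early ovulation and faster transport both remain possible. I will list such rats apart, with timing unconfirmed, and record no ovulation detected by collection only when both sides are empty all along.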